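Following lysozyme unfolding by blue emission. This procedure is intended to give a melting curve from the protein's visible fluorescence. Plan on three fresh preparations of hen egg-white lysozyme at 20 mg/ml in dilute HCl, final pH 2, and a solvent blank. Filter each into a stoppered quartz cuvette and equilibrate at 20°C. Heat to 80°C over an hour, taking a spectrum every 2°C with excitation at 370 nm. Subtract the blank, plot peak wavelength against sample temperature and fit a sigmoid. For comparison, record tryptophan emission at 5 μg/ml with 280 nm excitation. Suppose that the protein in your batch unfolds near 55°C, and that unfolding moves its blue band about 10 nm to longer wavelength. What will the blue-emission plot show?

The main concern is that heating 20 mg/ml protein could produce aggregates whose emission or scatter imitates unfolding. The acid, however, does more than lower the melting temperature. At pH 2, lysozyme carries roughly 17 positive charges, and the only screening comes from a few tens of millimolar chloride. The molecules repel strongly, and unfolding is largely reversible. Hot acid does eventually hydrolyse lysozyme and produce fibrils, but that generally takes many hours to days. This scan spends only about 25 minutes above 55°C, without stirring or added salt, so too little should convert to reshape the transition.

The remaining handling is benign. Quartz and filters adsorb a negligible fraction at this concentration, the stopper limits evaporation, and dilute chloride does little quenching. Heat itself dims fluorescence, which could let a residual water Raman band near 423 nm pull the apparent peak. Blank subtraction should remove most of that band, particularly at matched temperatures. Dimming alone does not move a peak, although unequal brightness of the folded and unfolded states can offset the fitted midpoint by a few degrees at most.

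The plot should therefore show a sigmoid, with a fairly level baseline at low temperature, a rise of about 10 nm centred near 55°C, and a plateau by roughly 65–70°C. It should be noisier than the tryptophan curve but give a similar midpoint despite the 4,000-fold difference in concentration. Return of the peak on cooling would confirm that the shift reflects reversible unfolding.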